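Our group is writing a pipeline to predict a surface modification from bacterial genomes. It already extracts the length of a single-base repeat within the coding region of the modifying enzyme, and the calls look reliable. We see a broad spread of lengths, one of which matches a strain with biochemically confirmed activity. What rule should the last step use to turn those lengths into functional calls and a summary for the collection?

Most people would start by testing divisibility by three and returning ON for every intact frame. That can overstate activity, because the repeat is itself translated. Gaining or losing a codon changes the enzyme, and even lengthening a glycine stretch by one residue can silence it.

Have the pipeline consult a table of experimentally tested lengths, initially holding just your confirmed one. Return ON for a match to an active entry when the gene is otherwise identical. Return OFF for frameshifts, unless they fall late enough to spare the functional protein. For every untested in-frame length, return UNRESOLVED, and never let later code convert that to ON. Output frame separately, and summarise the collection as a range from ON/total to (ON + UNRESOLVED)/total.

Extend the table by assaying several independent isolates per length against active and frameshifted controls. Confirm the repeat length and the presence of the acceptor molecule in those cultures, and enter only consistent outcomes. Keep a separate table for each gene, since the evidence involves a single enzyme and establishes no universally inactive length.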